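A pharmacologist would naturally assume that an assay long enough for one sensitive cancer line is long enough for all. Yet with an inhibitor of the enzyme MTAP, some lines look resistant at six days and highly sensitive at twelve, possibly because they compensate at first by making more enzyme.

Microbiologists can be misled similarly. Methane-producing cultures may consume hexadecane weeks later when it is fully labelled with carbon-13, for reasons unknown. Harvested on the customary date, capable organisms yield too little labelled DNA. In both fields, a cutoff suited to prompt responders hides the slow ones.

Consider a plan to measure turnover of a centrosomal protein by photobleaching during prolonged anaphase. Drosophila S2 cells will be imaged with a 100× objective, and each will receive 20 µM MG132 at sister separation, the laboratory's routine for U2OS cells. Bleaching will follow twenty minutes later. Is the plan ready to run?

It takes its timing from a prompt responder, U2OS, and applies it to a slow one. In S2 cells MG132 takes effect roughly 30–60 minutes after addition, probably owing to slow uptake. The cells will exit normally, leaving no arrest to bleach and suggesting that the drug is ineffective. Unlike the cultures above, they cannot simply be given longer, because cyclin B destruction sets the deadline.

The drug must therefore precede anaphase. Mark many metaphase cells, record a baseline, and add 20 µM MG132 to the dish. Leave it in and image all positions at five-minute intervals. Select cells that separate their sisters about 30–60 minutes after dosing, verifying this thinly supported window in the first session. Bleach only those whose chromatids remain apart and condensed after untreated cells would have exited.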